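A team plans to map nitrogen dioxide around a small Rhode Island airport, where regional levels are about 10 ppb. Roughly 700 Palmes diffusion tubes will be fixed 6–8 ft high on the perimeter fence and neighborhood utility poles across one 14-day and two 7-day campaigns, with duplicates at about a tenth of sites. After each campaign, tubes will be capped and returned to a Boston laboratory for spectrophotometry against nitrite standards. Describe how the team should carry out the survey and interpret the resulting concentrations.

The team should run the survey as planned and read each result as the average NO2 concentration at that site over its exposure period. The tubes are well suited to showing where levels are higher or lower around the airport.

Tubes should be stored sealed and cool, mounted open end down in freely moving air, and deployed and collected over as short a period as possible, with locations and times recorded. A few should travel capped with each batch as routine field blanks. In the laboratory, the team should convert absorbance to nitrite mass using the standards, subtract the mean blank, and divide by the uptake rate and exposure time. Duplicates give the precision, and placing some tubes beside a continuous monitor, if one is available, checks absolute accuracy.

Could pickup during preparation or the trip to Boston inflate the results enough to matter? A Palmes tube samples roughly 70 mL of air an hour, or about 12 litres a week, so at 10 ppb it collects roughly 0.2 micrograms of NO2 in seven days and twice that in fourteen. A capped tube admits very little air, and even one left open for an hour at three times the regional level would gain only about 2% of a week's signal. Ordinary reagent and handling background is roughly equivalent to 1 ppb or less, and the blank subtraction removes it. It is also shared across a batch, so it would not create a gradient toward a road or terminal.

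Sites should be compared within each campaign, or after adjustment for campaign, because weather shifts the regional level. Differences of several ppb that exceed the scatter between duplicates and recur across campaigns can be taken as real local contrasts. Relating them to distance from roads and airport activity will indicate the likely sources, although the averages will not show hourly peaks.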